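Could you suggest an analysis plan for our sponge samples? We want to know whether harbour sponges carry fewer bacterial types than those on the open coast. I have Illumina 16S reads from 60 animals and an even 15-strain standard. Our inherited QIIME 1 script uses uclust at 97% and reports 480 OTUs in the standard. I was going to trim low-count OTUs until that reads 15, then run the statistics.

Start by reprocessing the reads. Uclust can generate hundreds of false OTUs, many of them chimeras. Trimming until they disappear would spare your 15 abundant strains while stripping real, scarce bacteria from the sponges.

1. Remove PhiX and other non-16S reads, then run all libraries through UPARSE, which usually leaves far fewer artefacts.

2. Delete OTUs totalling one or two reads, and provisionally those totalling less than 0.00005 × all reads.

3. Hide the site labels and count each animal's OTUs at that cutoff and several around it. With 60 equally deep libraries, a bacterium unique to one sponge already needs 0.3% of that animal's reads. Relax the filter if plausible symbionts are being lost.

4. Verify that all 15 strains appear. If the standard remains several times too rich, inspect the extras for mosaics of its members and for sponge sequences. After UPARSE, cross-contamination is a frequent explanation.

5. Rarefy to a common depth and compare the habitats at each cutoff.

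Nobody knows the sponges' true richness, so report a relative difference and say whether it depends on the filter.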